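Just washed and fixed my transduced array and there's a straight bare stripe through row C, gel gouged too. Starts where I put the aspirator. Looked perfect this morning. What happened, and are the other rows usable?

The aspirator tip almost certainly touched the gel and dragged along row C. A straight gouge starting where you put the tip is mechanical damage, and toxicity or failed transduction wouldn't cut the gel. Strong suction close to the surface can also tear a strip away, but the remedy is the same.

The other rows should be usable. Before staining, scan them in phase contrast, especially B and D, and check that the gel is flat and attached, the islands have their usual shape and cell numbers, and no displaced cells or gel fragments have landed on them. Compare with this morning's images if you took any. Wrinkles or a sudden change in focal height suggest lifted gel, which can trap antibody and give bright background.

Exclude the damaged islands and any immediate neighbours that look disturbed, making that decision before you see the results. Undamaged islands in row C can stay if they pass the same checks. Then look at your layout to see what you lost. If those conditions have replicates elsewhere, carry on. If row C held the only copies of a construct, repeat that construct alongside controls, and if it held your only essential controls, treat this array as a pilot.

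For the remaining washes, use a hand pipette and keep the gel wet, since the torn edge can peel further. If it does start lifting, image whatever you can straight away.

Next time, tilt the dish or slide and remove liquid from a marked spot well clear of the array, then add the next wash gently at the edge. A 200 µl tip on the aspirator with the vacuum turned down gives better control. Scattering replicates and controls across rows also means one slip won't cost you a whole condition.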